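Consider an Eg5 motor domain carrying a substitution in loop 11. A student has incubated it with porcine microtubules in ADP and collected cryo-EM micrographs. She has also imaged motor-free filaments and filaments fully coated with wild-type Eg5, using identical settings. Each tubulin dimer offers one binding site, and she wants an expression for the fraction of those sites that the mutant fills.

The natural first attempt is to measure the 80 Å layer line, since motors repeat once per dimer. To see what that measures, let a fraction f of sites carry heads, each displaced axially by u.

Each head contributes a phase factor exp(2πiu/80). Averaging over Gaussian displacements with standard deviation σ, in ångströms, gives an amplitude proportional to f × exp(−2π²σ²/80²). Squaring yields

I ∝ f² × exp(−4π²σ²/80²).

One measurement thus contains two unknowns. At σ = 15 Å, intensity falls fourfold, as if occupancy had halved. Dividing by the largely tubulin-derived 40 Å line cannot cancel this loss.

Displacement, however, conserves mass. Sum aligned segments without selecting for decoration, average axially, and scale to the wall, matching defocus and protofilament number. Outer density integrated across the heads' whole range then follows M ≈ M_bare + kf. Saturation fixes k, giving

f ≈ (M − M_bare)/(M_saturated − M_bare).

Substantial f alongside small I therefore signifies disorder. This argument is idealized, with little experimental testing, and extremely mobile heads may go undetected. Verify the estimate by co-sedimentation in the same ADP buffer.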